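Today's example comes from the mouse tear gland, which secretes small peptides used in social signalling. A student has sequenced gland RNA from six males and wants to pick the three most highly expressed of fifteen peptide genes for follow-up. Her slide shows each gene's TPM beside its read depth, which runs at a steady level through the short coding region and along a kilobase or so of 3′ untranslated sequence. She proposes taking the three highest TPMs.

Notice that the depth stays level on both sides of the stop codon. With genes of this shape, that is the first thing to look for. When reads crowd into a long untranslated end and leave the coding region sparse, TPM can flatter a scarce peptide, and we rank by coding depth instead. In her genes, though, the average over the transcript matches the average over the coding region, so recounting would give essentially the same order. She should go ahead, average TPM across her six mice, and take the top three.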